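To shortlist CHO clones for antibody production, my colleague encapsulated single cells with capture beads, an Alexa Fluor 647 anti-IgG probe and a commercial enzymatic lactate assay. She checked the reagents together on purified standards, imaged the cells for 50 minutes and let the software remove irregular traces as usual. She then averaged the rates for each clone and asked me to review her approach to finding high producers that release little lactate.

The shortlist needs a compatibility test with living cells. Mouse B cells can extinguish this dye when lactate mix is present, which purified standards cannot reveal. Whether CHO cells do so is unknown. If they do, removing irregular traces could discard heavy lactate producers and make a wasteful clone look efficient.

She should run every clone with and without the mix, imaging every ten minutes, and examine unfiltered whole-droplet intensities, since bead ratios can mask fading. Percentage loss is 100 × (initial intensity − lowest later intensity) / initial intensity. Droplets exceeding the median plus three standard deviations of occupied, mix-free controls should be flagged and inspected for tracking or stitching mistakes.

Adjacent empty droplets and cell-free mix with lactate will check for photobleaching and reagent effects. A separate diagnostic run with 10 mM N-acetylcysteine, present for 30 minutes before encapsulation and throughout imaging, will test for oxidation.

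Each clone's report should give its flagged fraction, list those cells' IgG as unmeasurable, and compare the remainder's secretion with the mix-free run. Widespread fading would mean ranking productivity without the mix. If flagging stays at baseline, she can keep the combined assay.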